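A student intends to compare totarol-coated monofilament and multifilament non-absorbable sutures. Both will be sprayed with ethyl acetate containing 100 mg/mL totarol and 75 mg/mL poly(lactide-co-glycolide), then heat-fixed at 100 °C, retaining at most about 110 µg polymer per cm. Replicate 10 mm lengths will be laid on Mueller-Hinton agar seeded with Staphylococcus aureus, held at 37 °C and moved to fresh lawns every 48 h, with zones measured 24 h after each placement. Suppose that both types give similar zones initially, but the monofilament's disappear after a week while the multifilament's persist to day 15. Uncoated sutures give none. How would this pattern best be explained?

I first want to know what differs between these sutures after the same spraying. A monofilament carries a thin film on a smooth surface, whereas a multifilament wicks solution between its strands. It can therefore retain more coating and bury some of it farther from the agar. Using the same spray doesn't make the dose cancel out of the comparison.

Do the similar initial zones imply equal loads? I don't think so. Totarol is poorly soluble in water, so both fresh coatings may hold the adjacent agar near saturation, and zone width is only weakly sensitive to dose anyway. If the spray ratio is preserved, 110 µg of polymer corresponds to roughly 150 µg of totarol per centimetre at most. Quite different reservoirs below that ceiling could look alike initially and separate only as successive plates drain them.

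I also notice that the uncoated controls lack polymer as well as totarol. Could acid from polymer hydrolysis produce the late zones? Complete hydrolysis of 110 µg would yield roughly 1.7 µmol of acid, released over weeks and divided among fresh plates with some buffering capacity. It would need to arrive almost at once and stay local to inhibit growth, so this is an unlikely explanation. Residual ethyl acetate is less plausible still after heating at 100 °C and repeated transfers.

I would explain the pattern as sustained totarol release from a larger or more sheltered reservoir in the multifilament, most likely both. The monofilament's exposed film stops delivering an inhibitory amount after about a week, while coating between the strands keeps doing so to day 15. That supports longer activity on agar for the multifilament as prepared. To separate greater loading from slower release, the student should extract and measure totarol per centimetre on both types, initially and after several transfers.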